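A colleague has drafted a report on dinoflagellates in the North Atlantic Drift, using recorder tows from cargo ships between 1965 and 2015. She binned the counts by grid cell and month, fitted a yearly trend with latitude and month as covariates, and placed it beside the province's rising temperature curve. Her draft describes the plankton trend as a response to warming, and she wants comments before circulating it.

The draft needs to show that the towed locations warmed. In this province they can cool while the region warms, even with those covariates, possibly because routes shift in longitude. From one gridded product, extract temperatures for the sampled cells and months, weighted like the counts, and separately for the whole province. Regress each on month, centered latitude and year, then compare the year slopes and their intervals. Unless they agree, restrict the dinoflagellate trend to the sampled locations and withhold the attribution to regional warming.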